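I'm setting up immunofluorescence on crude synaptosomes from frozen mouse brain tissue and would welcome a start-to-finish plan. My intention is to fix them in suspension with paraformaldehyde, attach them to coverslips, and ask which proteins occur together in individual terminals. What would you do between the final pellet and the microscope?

Fix with ethylene glycol bis(succinimidyl succinate), or EGS, and test for aggregates before believing any colocalization. Paraformaldehyde (PFA) clumps crude mouse cortical synaptosomes even at 1% for 10 minutes at 4°C with a glycine quench. EGS adds none that can be seen and allows immunostaining, though the difference hasn't been measured numerically.

1. Prepare positively charged coverslips with 1% (v/v) 3-aminopropyltriethoxysilane for 20 minutes at 60°C, then rinse and dry them.
2. Keep spins and waiting to a minimum, since both aggregate unfixed synaptosomes. Sucrose/EDTA/Tris buffer helps partly, but Tris consumes EGS and must stay out of the fixation.
3. Dye two aliquots different colors, mix them, and carry this control through the remaining steps.
4. Resuspend in ice-cold PBS and pass once through a 27-gauge needle.
5. Fix in 2–2.5 mM EGS in PBS for 10 minutes. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
6. Leave the suspension on the coverslips for one hour without spinning. Support for its surviving washes is only anecdotal, so photograph fields before and after washing, then stain.
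7. Inspect unfixed, PFA and EGS samples at equal density in brightfield, and count two-color particles in their dyed controls by fluorescence. You need that count because the brightfield comparison shows only added clumping, and a dilution series shows only chance neighbors.

Why would PFA cause clumps despite being quenched? The cause isn't known. Crosslinking might continue after the glycine goes in, or the clumps might form during fixation itself, in which case less PFA could help. Both ideas are guesses.

You can choose without settling that. If all three samples clump or double positives turn up, reduce pelleting and delays further and look again. If neither fixative adds clumps or double positives, PFA is acceptable. If only PFA adds them, stay with EGS.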